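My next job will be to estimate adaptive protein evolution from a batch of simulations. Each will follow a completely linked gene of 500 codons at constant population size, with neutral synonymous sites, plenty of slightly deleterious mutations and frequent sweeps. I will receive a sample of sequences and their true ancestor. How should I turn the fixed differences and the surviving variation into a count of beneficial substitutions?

I need a baseline for the protein changes that would have fixed without being useful. The McDonald–Kreitman calculation gets it from polymorphism: R = PA/(PS + 1), with PA and PS the numbers of amino-acid and synonymous variants. I then subtract R times the synonymous substitution count from the amino-acid substitution count.

My habit would be to admit only variants with derived frequencies of 15–75%. In this sort of simulation, that overstates adaptation. Slightly deleterious mutations ride to fixation with beneficial neighbors, and the subtraction leaves them in the adaptive total.

So I should keep the 15% floor and admit everything above it that is still unfixed. That shrinks the error, though it need not erase it. The common variants probably register the hitchhiking, but beneficial ones among them could also be lowering the answer through a lucky cancellation.

I would keep the 75% ceiling if slightly deleterious mutations were scarce. Here they are plentiful, so I will bootstrap whole sequences, tabulate both versions and lead with the one that has no ceiling.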